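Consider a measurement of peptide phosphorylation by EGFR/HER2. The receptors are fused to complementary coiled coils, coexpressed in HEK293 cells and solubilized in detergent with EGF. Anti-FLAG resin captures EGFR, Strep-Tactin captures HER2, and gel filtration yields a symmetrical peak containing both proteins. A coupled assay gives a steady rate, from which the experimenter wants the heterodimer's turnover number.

Such purification can leave roughly one EGFR homodimer per heterodimer, so establish composition before assigning activity. Determine the EGFR:HER2 molar ratio R in the assayed pool by quantitative mass spectrometry. With only these two species, the heterodimer fraction is f = 2/(R + 1). Assay EGFR homodimers under matched conditions and, assuming independent contributions, calculate turnover per dimer as k_hetero = [k_observed − (1 − f) × k_homo]/f.

For comparison, replace EGFR's dimerization arm with a flexible linker, which disrupts homodimers but spares HER2 binding and phosphorylation. This variant is unvalidated for purified kinetics, so check its composition too.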